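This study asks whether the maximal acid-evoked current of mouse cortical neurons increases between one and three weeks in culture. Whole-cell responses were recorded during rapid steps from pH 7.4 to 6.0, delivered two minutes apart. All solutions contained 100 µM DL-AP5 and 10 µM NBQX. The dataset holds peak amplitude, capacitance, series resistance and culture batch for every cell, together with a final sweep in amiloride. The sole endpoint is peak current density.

A hasty verdict that the racemic AP5 had inflated these peaks would discard usable recordings. L-AP5 does potentiate the acid-sensing channel ASIC1a, and pure D-AP5 is the right choice at about pH 6.6–7.2, where activation is partial. These steps reach pH 6.0, where the peak is saturated and its potentiation vanishes. The direct effect at the holding pH of 7.4 is also negligible. The standard analysis will therefore proceed without a correction or repeat recordings.

1. We will apply the same series-resistance and leak criteria to both ages, with the analyst blinded to age.
2. We will measure each peak from the preceding baseline, average the sweeps taken before amiloride, and divide by capacitance to obtain pA/pF.
3. We will check that amiloride suppresses the response, as expected of an ASIC current.
4. We will fit a mixed model with age as a fixed effect and culture batch as a random effect.

The age difference will be reported with its 95% confidence interval as a difference in peak density at pH 6.0.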